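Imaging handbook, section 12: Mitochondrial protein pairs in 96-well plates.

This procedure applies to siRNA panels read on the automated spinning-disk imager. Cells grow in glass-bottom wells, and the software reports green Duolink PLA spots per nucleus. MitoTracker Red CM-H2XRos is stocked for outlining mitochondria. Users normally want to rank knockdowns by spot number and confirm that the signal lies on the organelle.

1. Assign parallel counting and localization wells to every siRNA, because MitoTracker loaded before fixation can lower spot numbers.
2. Dye only the localization wells. Uptake depends on membrane potential, so staining the whole plate could bias knockdowns unequally.
3. Process all wells together to keep them comparable.
4. Rank knockdowns using dye-free wells alone, since no correction factor exists. Evidence is sparse, so check any loss by imaging paired wells identically.
5. Read location and mitochondrial content from stained wells, since extra mitochondria could explain extra spots. Use immunofluorescence for content if potential varies.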